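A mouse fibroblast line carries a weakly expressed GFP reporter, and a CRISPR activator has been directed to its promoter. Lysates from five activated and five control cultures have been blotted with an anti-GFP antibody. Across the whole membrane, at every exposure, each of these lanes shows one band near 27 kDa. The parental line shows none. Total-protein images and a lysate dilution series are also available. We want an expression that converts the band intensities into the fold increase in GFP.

Begin by counting the bands that contribute to the signal, because this determines whether one ratio can describe the response.

1. Within the linear range, a band's background-subtracted intensity is I = kLc. Here k is the detection factor, L is the amount loaded, and c is the protein's abundance in the lysate. Dividing by loading gives N = kc.

2. Suppose there were two bands, one constant and one rising F-fold. If the responsive band supplied a fraction f of the control signal, their sum would change by R = (1 − f) + fF = 1 + f(F − 1).

3. When f is small, R stays near 1 despite a real response. This can happen after Cnr1 activation in mouse neurons, where the Immunogenes CB1 antibody shows a faint ~45 kDa band rising some two- to fivefold above a dominant, steady ~33 kDa band. Disappearance in a knockout cannot predict which will rise, so each needs its own ratio. Findings vary between laboratories, and anyone using that antibody should test the pattern in their own samples.

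4. The GFP blot has one band in both conditions, and the blank parental lane supports its specificity. There is no constant second band, so f = 1 and R = F. The ordinary ratio is the quantity we want.

5. Use the dilution series to select an exposure at which control and activated signals are both linear, as step 1 requires.

6. Subtract local background, and divide each band by its lane's total-protein signal to obtain N.

7. Divide each N by the mean control N on the same membrane. The shared factor k cancels, leaving fold change = N / mean(control N) = c / mean(control c).

Report the mean and spread of these ratios for each group. Standard densitometry answers this question without further correction.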